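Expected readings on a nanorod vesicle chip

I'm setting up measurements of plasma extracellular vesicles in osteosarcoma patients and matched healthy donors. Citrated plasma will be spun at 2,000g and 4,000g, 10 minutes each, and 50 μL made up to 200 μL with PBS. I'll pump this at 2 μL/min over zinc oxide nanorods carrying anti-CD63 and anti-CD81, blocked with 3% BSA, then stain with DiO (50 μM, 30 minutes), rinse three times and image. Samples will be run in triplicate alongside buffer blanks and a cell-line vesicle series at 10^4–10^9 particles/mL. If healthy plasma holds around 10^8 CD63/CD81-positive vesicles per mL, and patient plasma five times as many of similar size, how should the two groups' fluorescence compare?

The patient chips should be brighter. DiO labels membrane, and vesicles of similar size take up similar amounts, so five times as many captured vesicles should give roughly five times the vesicle-derived fluorescence. After your fourfold dilution, the inputs are about 2.5 × 10^7 and 1.25 × 10^8 per mL. Both lie within your standard series, and both are delivered over the same 100 minutes.

The natural worry is everything else in plasma. Lipoproteins vastly outnumber vesicles and also take up DiO, while proteins can coat the surface and hinder capture. To erase the difference, these would have to swamp the specific signal, nearly abolish capture, or differ between groups enough to offset a fivefold excess.

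Your procedure works against that. The two spins remove cells and most platelets. They leave lipoproteins behind, but these generally lack CD63 and CD81, the surface is blocked, and staining follows capture, with unbound material rinsed away before imaging. Some lipoprotein will stick, but matched plasmas processed identically should contribute broadly similar backgrounds. A shared loss of capture efficiency leaves the ratio unchanged, while a shared background narrows it without reversing it. For illustration, vesicle signals of 1 and 5 on a plasma background of 0.5 would read as 1.5 and 5.5, still nearly fourfold apart. Buffer blanks will remove the dye and chip background, though not that plasma contribution.

The straightforward expectation therefore holds, and patients should read consistently higher than healthy donors. Convert the blank-subtracted intensities through your standard curve, since fluorescence need not be proportional to concentration over so wide a range. Expect an apparent difference of several-fold, up to about five, corresponding to at most roughly 0.7 of a tenfold step on that curve.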